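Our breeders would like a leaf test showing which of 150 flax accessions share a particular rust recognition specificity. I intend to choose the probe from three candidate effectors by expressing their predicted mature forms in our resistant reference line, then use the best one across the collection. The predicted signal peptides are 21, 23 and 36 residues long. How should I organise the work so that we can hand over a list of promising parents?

Your list of parents depends on finding an active probe, so broaden that first experiment. A true rust effector can cause little or no cell death in flax as its predicted mature form while causing strong necrosis at full length. Another can work only with its signal peptide removed. With one version of each candidate, you could end up with no probe at all.

Clone all three both whole and as predicted mature proteins. Since 36 residues exceeds the usual 15–30, also shorten that candidate by 20, 26 and 32 residues and at a second predictor's boundary. Use a single 35S vector, supplying an in-frame start codon for each truncation and preserving the stop codon.

Infiltrate this set into the reference line and a line lacking the resistance gene, and read the leaves 8–10 days later. Take the construct with the clearest necrosis confined to the resistant line, use that exact plasmid on all 150 accessions, and give the breeders the responding accessions as their shortlist.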